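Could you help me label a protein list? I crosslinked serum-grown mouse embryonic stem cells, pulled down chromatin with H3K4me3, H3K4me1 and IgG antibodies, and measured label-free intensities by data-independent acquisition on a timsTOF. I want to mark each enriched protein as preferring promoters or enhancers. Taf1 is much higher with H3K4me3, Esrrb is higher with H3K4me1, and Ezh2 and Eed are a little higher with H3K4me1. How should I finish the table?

Ezh2 and Eed are PRC2 subunits, so their enhancer labels would be suspect. On any instrument, a pulldown reflects the marks across all the chromatin a protein occupies. Polycomb spreads around repressed promoters, where both marks are similarly low, producing near ties that tip PRC2 toward H3K4me1.

Assign provisional labels from the higher intensity and show the H3K4me3/H3K4me1 ratio. Then flag every PRC1 and PRC2 subunit as unreliable, whichever mark wins. Describe Ezh2 and Eed as possibly bound around repressed promoters, and check your protocol against ChIP-seq across their whole domains.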